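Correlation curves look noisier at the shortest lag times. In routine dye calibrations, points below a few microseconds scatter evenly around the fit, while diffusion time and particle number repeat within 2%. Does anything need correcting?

No, nothing needs correcting. Even scatter around the fit, with diffusion time and particle number repeating within 2%, is what a healthy calibration looks like.

The shortest lags are noisier because the correlator's time bins are narrowest there, so each point is built from relatively few photon pairs. At longer lags the bins widen and average away more of the shot noise. Your diffusion time and particle number are determined mostly by those better measured points.

Keep your current settings. If the software offers weighting by standard deviation, it is a sensible default, and starting the fit at around 0.5 to 1 µs is usually fine for calibration. Just keep the range consistent from day to day.

You would only need cleaner early points to measure triplet kinetics or something similarly fast. In that case, record longer, since four times the duration halves the noise, and cross-correlate two detectors to remove afterpulsing. Avoid raising the power just to smooth the curve, because saturation inflates the apparent focal volume.

It is worth logging counts per molecule with each calibration, as a drop is often the first sign of a misaligned pinhole or a wrong correction collar setting. With the numbers you have, go ahead and measure your samples.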